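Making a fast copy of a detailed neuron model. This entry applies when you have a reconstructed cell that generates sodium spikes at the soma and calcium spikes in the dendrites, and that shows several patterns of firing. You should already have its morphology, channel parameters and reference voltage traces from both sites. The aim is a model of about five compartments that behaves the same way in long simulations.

1. List every firing mode first. Merging branches shortens the tree, which can cost Purkinje models tonic firing and neocortical pyramidal models bursting.
2. After merging, connect soma and dendrites through one long, thin compartment with active dendritic membrane. Extra dendritic load cannot replace distance.
3. Vary its length at your axial resistivity, redoing the membrane area correction each time. Try shorter as well as longer when bursts vanish, since either extreme can remove them.
4. Verify every listed mode against your reference traces, because support for this approach is limited and qualitative.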